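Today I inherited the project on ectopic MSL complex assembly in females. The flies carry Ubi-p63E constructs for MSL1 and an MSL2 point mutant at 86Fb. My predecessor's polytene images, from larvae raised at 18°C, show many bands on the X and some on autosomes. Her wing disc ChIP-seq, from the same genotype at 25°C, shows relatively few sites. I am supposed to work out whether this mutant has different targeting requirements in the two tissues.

Tissue is only one of the things that changed. The assays differ, and so do the incubators. With this promoter and landing site, females can accumulate more of both MSL proteins at 18°C. I would have guessed the reverse from working with UAS lines. Those additional bands might simply be weak sites filled by extra protein, especially as more MSL1 also raises MSL2.

The experiment that matters most is a fresh set of squashes at 25°C, with normal MSL2 at the same copy number alongside. If the broad pattern shrinks, I cannot use the old images to argue for tissue specificity.

I cannot correct those images numerically, because the increase has no established size and may differ for this mutant. Instead, I will collect glands and discs from third-instar females at each temperature and probe for both proteins. Each gel gets wild-type male tissue and a twofold dilution ladder. For each tissue and independent rearing, I will take log[(signal/loading at 18°C)/(signal/loading at 25°C)]. A confidence interval above zero supports higher dosage in the cold. A tight interval around zero sends me back to tissue and assay differences.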